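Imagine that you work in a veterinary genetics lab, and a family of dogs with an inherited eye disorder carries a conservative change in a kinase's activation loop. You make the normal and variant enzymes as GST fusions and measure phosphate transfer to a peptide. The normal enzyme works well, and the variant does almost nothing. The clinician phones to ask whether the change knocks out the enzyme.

Most of us would repeat the assay, confirm it with another detection kit and say yes, but all those checks reuse the same construct. We have assumed that GST treats both proteins alike. Yet a mutant that is almost dead on GST can work on MBP, while the normal enzyme works on either. Perhaps one tag strains a fragile protein, or the other steadies it. We have little evidence on why, or how often.

So change the tag. Make normal, variant and kinase-dead enzymes both ways, side by side, and take the tag off some of each. Use equal molar amounts, stay in the linear range, and measure autophosphorylation as well as peptide labelling. For each format, subtract the dead rate from the other two, then divide variant by normal.

Is the answer near zero every time? Then you can report inactivity in vitro. Does it move with the format more than between fresh preparations? Then report that it depends on the construct, and investigate stability, aggregation and loop phosphorylation. For now, tell the clinician that you have a provisional GST result.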